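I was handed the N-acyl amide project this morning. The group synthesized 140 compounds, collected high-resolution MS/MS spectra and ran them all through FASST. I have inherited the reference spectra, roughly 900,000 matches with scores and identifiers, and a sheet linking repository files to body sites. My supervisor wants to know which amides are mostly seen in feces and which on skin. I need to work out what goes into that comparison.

The tempting route is to keep reported cosines above 0.7, glance at a few mirror plots and tally by site. But those scores come from simplified spectra, probably missing peaks that argue against a match. Most of my rows could be spurious, and a glance would remove almost none.

So I will pull the original scan for every hit, shelving any I cannot get. With unfiltered peaks paired one-to-one within 0.02 Da, I will calculate Σ(aᵢbᵢ)/√(Σa² × Σb²) on identically scaled intensities, with pairs on top and every peak underneath. A hit stays if it exceeds 0.7 with three or more matched ions. Borderline cases and two-ion sodium adducts need my own eyes.

I cannot predict the loss, so I will log it per query. I also need to search our spectra against established libraries to flag amides that match isomers or unrelated structures.

Body sites come last. I will count samples, compare patterns before and after, and check whether instrument type explains them. Any amide we highlight needs confirming against its standard.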